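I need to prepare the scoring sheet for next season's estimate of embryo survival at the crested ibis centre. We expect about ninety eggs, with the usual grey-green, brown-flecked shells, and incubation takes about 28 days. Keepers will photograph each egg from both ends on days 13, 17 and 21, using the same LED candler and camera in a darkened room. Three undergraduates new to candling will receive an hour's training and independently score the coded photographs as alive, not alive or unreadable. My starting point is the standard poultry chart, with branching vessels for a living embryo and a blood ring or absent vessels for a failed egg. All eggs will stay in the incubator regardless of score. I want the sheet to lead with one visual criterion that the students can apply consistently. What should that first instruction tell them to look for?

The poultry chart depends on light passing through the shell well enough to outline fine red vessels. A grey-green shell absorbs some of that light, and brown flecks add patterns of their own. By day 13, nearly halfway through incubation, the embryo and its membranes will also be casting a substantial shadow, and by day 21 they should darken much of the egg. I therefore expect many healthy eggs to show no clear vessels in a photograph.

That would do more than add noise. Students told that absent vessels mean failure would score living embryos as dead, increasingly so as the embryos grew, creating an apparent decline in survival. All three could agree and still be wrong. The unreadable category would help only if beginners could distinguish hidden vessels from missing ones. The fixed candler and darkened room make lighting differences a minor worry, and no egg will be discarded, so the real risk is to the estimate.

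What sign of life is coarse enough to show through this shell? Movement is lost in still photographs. That leaves the shadow and the air cell, and choosing between them takes experimental findings on such eggs, since optics alone will not settle it. Shadow size is known to mislead, because decomposed yolk also darkens much of an egg. The better cue is the border of the air cell, which in living ibis eggs is usually crisp by about day 12 and tends to blur after death. Infertile eggs also lack a crisp border. All three of my sessions fall after that age, although day 13 does so only narrowly.

My first instruction will read: “In the blunt-end photograph, find the bright air space. Score alive if its border with the darker contents is sharp and smooth. Score not alive if the border is blurred or there is only a vague cavity. Score unreadable if the photograph is poor. Missing vessels do not indicate death.”

The support for this cue is limited, and beginners can still disagree considerably. Before reporting survival, I will have each student score coded photographs of eggs whose status is known, counting errors on living and failed eggs separately.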